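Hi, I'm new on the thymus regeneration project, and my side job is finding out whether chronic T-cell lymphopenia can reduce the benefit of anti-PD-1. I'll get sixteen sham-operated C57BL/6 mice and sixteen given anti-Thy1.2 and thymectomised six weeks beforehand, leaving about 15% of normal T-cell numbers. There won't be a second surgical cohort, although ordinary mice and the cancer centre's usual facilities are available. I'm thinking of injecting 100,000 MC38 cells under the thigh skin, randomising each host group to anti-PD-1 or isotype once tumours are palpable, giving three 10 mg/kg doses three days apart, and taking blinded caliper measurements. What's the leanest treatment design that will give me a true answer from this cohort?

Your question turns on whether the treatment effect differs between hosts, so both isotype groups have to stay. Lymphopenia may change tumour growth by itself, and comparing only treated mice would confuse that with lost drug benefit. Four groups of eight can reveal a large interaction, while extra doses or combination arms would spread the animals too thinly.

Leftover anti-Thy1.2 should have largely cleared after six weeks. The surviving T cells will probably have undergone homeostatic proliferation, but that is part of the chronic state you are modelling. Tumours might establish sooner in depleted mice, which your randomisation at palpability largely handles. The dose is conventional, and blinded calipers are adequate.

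All of this assumes that T-cell numbers limit the response when treatment begins. At palpability they may not: the survivors can still expand, and there is very little tumour to clear. Equal benefit would then say little about a heavier burden.

Logic raises that possibility, but it took an experiment to show that tiny MC38 tumours can indeed respond in severely depleted mice, and the evidence is limited. Simply waiting has its own danger, because established tumours respond in some laboratories and resist in others, for unknown reasons. Ordinary mice can show which applies to you. The remedy for resistance is likewise empirical: after chemoradiotherapy, intact hosts tend to gain from anti-PD-1 while severely lymphopenic ones do not.

Run your four arms on established tumours, as starting at palpability risks a false negative. Choose the size through a pilot in ordinary mice, looking for clear benefit within 100 to 200 mm³. Should antibody alone fail there, pilot and use 12 Gy locally plus 4 mg/kg cisplatin in all arms, two days before dosing. Your conclusion would then concern blockade after chemoradiotherapy.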